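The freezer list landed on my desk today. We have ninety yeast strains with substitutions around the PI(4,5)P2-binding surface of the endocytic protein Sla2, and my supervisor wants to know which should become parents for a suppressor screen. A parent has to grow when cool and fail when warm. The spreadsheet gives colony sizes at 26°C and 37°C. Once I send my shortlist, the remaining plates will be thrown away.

Nothing should go in the bin yet. Those two columns cannot tell me what happens between them. A lipid-pocket mutant may stop growing at 35°C but manage at 37°C, possibly helped by a heat-driven rise in PI(4,5)P2, so useful parents could look normal here. The precedent is slim and comes from another protein, but checking takes two days. I will replicate all ninety to 26, 35, and 37°C, shortlist those that grow cool and fail at either warm setting, and select suppressors wherever each parent reproducibly grows worst.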